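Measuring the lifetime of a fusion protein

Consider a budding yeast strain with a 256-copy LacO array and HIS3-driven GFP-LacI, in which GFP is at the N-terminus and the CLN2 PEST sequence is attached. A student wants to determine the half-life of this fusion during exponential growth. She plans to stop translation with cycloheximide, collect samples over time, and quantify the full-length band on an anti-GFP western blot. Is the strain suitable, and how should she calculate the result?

Two strains with the same nuclear fluorescence can have very different signals at a LacO array. In budding yeast, N-terminally tagged GFP-LacI bearing the CLN2 degron forms spots about 15-fold fainter than stable GFP-LacI expressed weakly enough to give a similar background. When the aim is to see a locus, one therefore omits the degron and uses a weak promoter such as REV1.

This student, however, will measure a band on a blot. Spot brightness does not enter her calculation, and removing the degron would change the very protein whose lifetime she wants to know. Her strain is suitable, and the standard procedure applies.

1. Grow the culture to mid-exponential phase at a constant temperature.

2. Add cycloheximide and immediately take the zero-time sample. Collect equal volumes at intervals, spacing the early ones closely so that a rapid decline will be captured.

3. Stop degradation in each sample at once, for example with cold trichloroacetic acid, and prepare denatured extracts.

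4. Run the extracts and probe for GFP. Include a dilution series of the zero-time sample to confirm that the signals lie within the linear range of detection.

5. Quantify only the full-length band, since any smaller products are no longer the intact fusion. Subtract the local blot background and normalize to a stable loading control.

6. Divide each value by the zero-time value and plot the natural logarithm of that fraction against time. If the points follow a straight line, its slope is −k, and the half-life is ln(2)/k. If they curve, report the time course, because a single rate does not describe it.

7. Repeat with independent cultures to estimate the uncertainty.

The student should keep the degron fusion as it is and carry out the chase as planned.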